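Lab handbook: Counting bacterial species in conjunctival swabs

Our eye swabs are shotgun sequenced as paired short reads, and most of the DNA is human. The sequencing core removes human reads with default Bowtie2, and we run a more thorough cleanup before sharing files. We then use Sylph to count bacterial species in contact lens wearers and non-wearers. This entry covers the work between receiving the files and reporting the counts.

1. Keep the delivered reads under controlled access. A stricter pass can cut Sylph richness by about two-thirds, even after the core's cleanup.
2. Filter against T2T-CHM13 twice, once with default end-to-end Bowtie2 and once with `--very-sensitive-local` and mates unpaired. Keep pairs only if both mates survive, and profile identically, so that only stringency differs.
3. Calculate 1 − (sensitive count / default count) for every swab. This is the essential check, because evidence for the drop's size comes only from nasal samples. Bray-Curtis distances and viral simulations can look fine while rare bacteria vanish.
4. Align discarded reads to human and bacterial genomes for important lost species, because either count could be wrong. Full-length matches across the bacterial genome suggest real loss, while better human matches suggest a false call.
5. Report the lens comparison under each filter. Never mix filters, since their effect could pass for biology.
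6. Share the sensitive version, because lighter filtering can leave revealing human reads. This does not guarantee anonymity.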